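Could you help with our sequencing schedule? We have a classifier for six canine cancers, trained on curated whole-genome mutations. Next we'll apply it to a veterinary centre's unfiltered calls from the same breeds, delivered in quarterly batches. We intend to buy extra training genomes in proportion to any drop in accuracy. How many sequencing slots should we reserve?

Breed differences would worry most people, but your two collections cover the same breeds.

I would hold off booking, because your budget treats any loss as a shortage of examples, although the inputs are also changing from cleaned to uncleaned. A fault repeated in every input can overwhelm a good model, probably by displacing real information in the same way each time. The centre's caller could supply such a fault, and you would then buy genomes to solve a filtering problem.

In human tumour genomes, deleting one context-specific false substitution can recover about four-fifths of the accuracy lost to unfiltered calls. For dogs that is only a suspicion, so test the first batch. Keep the model fixed and score it with and without filtering. Rank substitution classes by their excess among failed calls, inspect the leaders for single-base repeats, and remove each separately. A dominant artefact should restore most of the gap, including in held-out dogs. Then filter fully, and base your booking on whatever shortfall remains.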